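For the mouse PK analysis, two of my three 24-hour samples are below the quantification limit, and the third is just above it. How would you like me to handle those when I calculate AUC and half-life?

I'd leave the 24-hour point out of the primary half-life fit and report AUC to the last time when most samples were quantifiable. Keep the measurable value in the listing, but don't use it alone as the mean, because that biases the tail upwards.

That assumes different mice at each time point. If you sampled the same mice serially, analyse each to its own last quantifiable concentration, keeping the real 24-hour value and treating the other two as missing. Compare animals over a common interval.

Use linear-up/log-down trapezoids, and fit half-life to at least three points after Cmax, ideally spanning two half-lives. Report AUC to infinity if the extrapolated part is below about 20%, and otherwise flag it as approximate. Check that your fitted line predicts a 24-hour value near or below the limit. If it predicts far less, the measurable sample may hint at a slower terminal phase.

As a sensitivity check, recalculate AUC to 24 hours with the two low samples set to zero and then to the limit. If the results differ by less than about 10%, state your rule and move on. If they differ more, use a model that treats them as censored (the M3 method), and add a 12 or 16-hour sample next time.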